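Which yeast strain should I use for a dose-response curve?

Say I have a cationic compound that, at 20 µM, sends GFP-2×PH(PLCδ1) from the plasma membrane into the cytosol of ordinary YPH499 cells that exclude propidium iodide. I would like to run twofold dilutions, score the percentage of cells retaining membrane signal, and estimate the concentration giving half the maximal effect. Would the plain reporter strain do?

The plain strain is the right choice. A special background matters when a compound seems to do nothing. Neomycin is the familiar example: it fails to clear this probe from normal yeast membranes, but reduces labeling when myristoylated p110α has used up part of the PIP2. That is grounds for retesting apparent negatives before throwing them out.

In your scenario, the probe already leaves the membrane in normal, living cells. You have no missed response to recover, and adding p110α would shift the baseline of the curve you want.

Prepare your dilutions with equal solvent in every tube, include a vehicle sample, and hold exposure time and cell density constant. Keep the propidium iodide, particularly at the top doses, and score unstained cells. Cover both plateaus if viability allows, repeat with independent cultures, and fit a four-parameter logistic curve to labeled percentage against log concentration.

Report the midpoint as an EC50 for probe displacement, since a claim of PIP2 sequestration would take binding and lipid assays. Run the series in your existing strain.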